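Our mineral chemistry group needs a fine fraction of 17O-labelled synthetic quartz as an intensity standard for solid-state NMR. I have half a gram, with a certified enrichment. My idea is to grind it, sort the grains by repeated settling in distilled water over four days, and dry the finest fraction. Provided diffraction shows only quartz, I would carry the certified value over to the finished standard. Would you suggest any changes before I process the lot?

I would test the settling step first. Silica can exchange oxygen with water while looking structurally intact: the pure-silica zeolites AFI, CHA, FER and MFI do so at room temperature, and ordinary water removes label from CHA. That doesn't establish how dense silica such as quartz behaves, but you shouldn't presume your powder is safe. A clean diffraction pattern says nothing about its isotopes.

Try dry sieving as your first option, practising any wet separation on unlabelled quartz. If you need settling, grind a small labelled portion and split it. Give half the four days in ordinary water and recover all its size fractions, leaving the other half dry. Dry the two identically and compare 17O intensity per unit mass, using short-flip-angle magic-angle-spinning NMR. Read a shortfall larger than the measurement scatter as label lost to the procedure.

Whichever route you take, calibrate the finished fine fraction against a separate standard of known enrichment, and assign it the value you measure.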